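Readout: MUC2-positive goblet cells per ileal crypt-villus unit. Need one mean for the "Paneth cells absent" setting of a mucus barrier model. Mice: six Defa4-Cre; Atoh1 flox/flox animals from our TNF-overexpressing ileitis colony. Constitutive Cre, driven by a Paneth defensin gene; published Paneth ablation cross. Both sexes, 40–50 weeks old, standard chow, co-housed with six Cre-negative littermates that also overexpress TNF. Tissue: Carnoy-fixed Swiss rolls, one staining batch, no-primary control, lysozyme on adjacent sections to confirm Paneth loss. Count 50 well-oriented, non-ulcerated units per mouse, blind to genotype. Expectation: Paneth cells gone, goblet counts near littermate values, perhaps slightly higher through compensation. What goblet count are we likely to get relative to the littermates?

I have little concern about the counting. Carnoy fixation preserves mucus, one batch and blinding limit bias, and co-housed TNF-overexpressing littermates match the inflammatory drive and microbial exposure. Excluding ulcers avoids scoring missing epithelium.

What about the ablation itself? Atoh1 is needed for all the main secretory lineages, including goblet cells. The cross is Paneth-specific only while deletion stays in cells committed to that fate and never reaches lasting stem cells. That is a reasonable approximation in a young, uninflamed gut. These mice, though, will have had months of ileitis, and injury and inflammation can return Paneth-lineage cells to a stem state. Losing Atoh1 may itself loosen their secretory commitment.

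Deletion is permanent, so any such stem cell would pass it to every descendant, even with Defa4 switched off. If its clone took over a crypt, that crypt would stop making goblet cells. Takeover needs weeks to months and goblet cells turn over in days, so 40–50 weeks of constitutive Cre gives even uncommon events time to accumulate.

Would the planned checks catch this? Lysozyme would be absent whether a crypt had lost only Paneth cells or its wider secretory output. Affected units could be intact and well oriented, so they would be counted. The littermates cannot delete Atoh1, and compensation could raise goblet numbers only in crypts that retain it.

I therefore expect fewer goblet cells than in the littermates, possibly far fewer, with goblet-free stretches beside preserved ones. I cannot put a ratio on it without knowing the fraction of converted crypts. Before releasing the mean, I would run in situ hybridisation for Atoh1 on adjacent sections, looking for whole crypts and their villus ribbons without signal. Unless that shows Atoh1 is preserved, I would read the count as broader secretory failure and keep it out of the "Paneth cells absent" setting.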